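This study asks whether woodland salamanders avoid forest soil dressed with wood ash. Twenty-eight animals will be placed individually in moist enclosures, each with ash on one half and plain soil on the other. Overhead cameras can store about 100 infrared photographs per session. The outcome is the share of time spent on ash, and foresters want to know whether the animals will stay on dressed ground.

Photographs will be spaced 15 minutes apart across 24 hours. Packing them into one hour could show an even split before animals choose resting sites, and the resulting confidence interval would not bound later avoidance. Excluding boundary positions, we will compute 100 × ash / (ash + plain) per animal and compare with 50% by Wilcoxon signed-rank test. Null results from shortened sessions will count as inconclusive. Because this duration is borrowed from limited evidence in toads, we will plot cumulative occupancy and lengthen sessions if it has not stabilized.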